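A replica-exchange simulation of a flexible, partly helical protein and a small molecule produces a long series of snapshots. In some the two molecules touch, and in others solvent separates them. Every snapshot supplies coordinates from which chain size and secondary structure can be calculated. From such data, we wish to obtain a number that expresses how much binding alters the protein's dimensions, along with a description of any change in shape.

Begin with how the snapshots are sorted. In the unscaled replica, call a frame bound when any protein–ligand heavy-atom distance is below about 6 Å. Let B and U be the mean radii of gyration (Rg) of bound and unbound frames, and let A be that of the protein simulated alone. The effect we want is B − A. The convenient difference is

B − U = (B − A) − (U − A).

It equals the effect only if U = A. That holds for noninteracting frames at full equilibrium in a large box. In a finite run, however, U describes whatever the ligand left behind. If the ligand captures compact chains, as has been proposed, the remainder is extended. U − A can reach about 1 Å despite apparent convergence, making B − U negative even when B = A.

Since B and U cannot reveal A, we must measure it in a ligand-free run with the same force field, box and temperature ladder and a similar length. Otherwise the effect stays unknown.

Then ΔRg = B − A, and because the runs are independent, their blocking errors combine as √(σB² + σA²). A value inside that error is no detectable change. For bound fraction f, the net effect at the simulated concentration is fB + (1 − f)U − A.

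Report U − A as well. If it is comparable to U − B, the latter does not demonstrate compaction. Theory does not fix its sign or size, and evidence is limited, so check it with independent repeats.

Next, equal means do not imply equal distributions: a compact helical state can grow at constant mean Rg. We therefore need a second coordinate, Sα = Σ(1 − x⁸)/(1 − x¹²), with x equal to each six-residue window's RMSD from an ideal helix over 0.8 Å. Each term approaches one for a helix and zero far from it.

Construct F = −RT ln P(Rg, Sα) for both the bound and ligand-free ensembles. Sum P over the region with Sα above a threshold just past the main ligand-free minimum and Rg below one enclosing the compact basin. Compare these populations, shifting both boundaries to test this model prediction's robustness.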